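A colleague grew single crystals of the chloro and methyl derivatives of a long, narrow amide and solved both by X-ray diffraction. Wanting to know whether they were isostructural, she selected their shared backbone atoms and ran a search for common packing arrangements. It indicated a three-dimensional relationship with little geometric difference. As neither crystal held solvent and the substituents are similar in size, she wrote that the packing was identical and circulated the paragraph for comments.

So far, the evidence supports only "a shared 3-D construct". A search such as XPac can give that verdict when alternate molecules agree and those between them do not. Its dissimilarity index would still be low, being calculated from the matches alone. Solvent-free crystals and similar substituents offer no protection.

She should reopen the construct, obtained at default tolerances, and establish whether every molecule belongs to it. She should then use Crystal Packing Similarity in Mercury, permitting molecular differences, with 20% distance and 20° angle tolerances. The crucial change is to raise the cluster from 15 to at least 20, preferably 30 for these amides. Fifteen might cover just one double layer and miss different stacking. She should check visually that the cluster goes further, expand it if needed, review marginal mismatches and look for doubled axes with the cells set alike.

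If both comparisons are complete, her claim stands, accompanied by the atoms, tolerances, index, matched count and root-mean-square deviation. If either is partial, the paragraph should explain which molecules agree and which differ.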